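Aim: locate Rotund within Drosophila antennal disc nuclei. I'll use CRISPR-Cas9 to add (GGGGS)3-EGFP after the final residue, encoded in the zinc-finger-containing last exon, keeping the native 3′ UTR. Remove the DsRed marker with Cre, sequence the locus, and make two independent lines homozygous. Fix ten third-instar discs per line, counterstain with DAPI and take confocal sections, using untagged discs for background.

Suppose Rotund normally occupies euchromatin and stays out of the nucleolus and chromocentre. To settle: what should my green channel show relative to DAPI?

Your fusion protein will be made under its own promoter and 3′ UTR, so it should enter the nucleus at about its normal concentration, with little excess to spill into other compartments. The tag could hinder the zinc fingers or a partner contact, but the fingers fold as independent modules and EGFP follows a flexible 15-residue linker. Changing the broad distribution would take a substantial loss of function, which is unlikely and should show in your homozygotes as rotund defects such as shortened tarsi.

The protein then experiences dissection and fixation while continually binding and releasing DNA. A long wait in buffer could stress the cells, but promptly fixed interphase nuclei should preserve its distribution at this scale.

You should see green nuclei within the ring-shaped Rotund domain of the antennal disc. In each, expect diffuse or finely granular signal over the moderately DAPI-stained chromatin, with two gaps: the DAPI-bright chromocentre and the DAPI-poor nucleolus. Green will therefore overlap DAPI without tracking its intensity. Judge this in single sections, since projections can fill the gaps. Both lines should agree, and untagged discs should show only faint background.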